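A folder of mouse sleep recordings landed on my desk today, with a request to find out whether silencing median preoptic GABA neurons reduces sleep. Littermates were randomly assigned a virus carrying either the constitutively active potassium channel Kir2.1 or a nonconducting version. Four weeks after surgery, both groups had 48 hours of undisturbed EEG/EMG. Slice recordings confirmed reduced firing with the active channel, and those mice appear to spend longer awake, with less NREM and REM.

The natural first move is to compare sleep between the groups. Could anything besides silencing explain a difference? With GluCl, I'd worry that 10 mg/kg intraperitoneal ivermectin can itself increase waking and suppress NREM and REM, and I'd validate a dose near 5 mg/kg. But Kir2.1 needs no ligand, so these mice received no activating drug, and there is no dose to establish.

I'll go ahead with the ordinary comparison, using each mouse as one replicate and reporting differences with confidence intervals. Reliable sleep loss would support a sleep-promoting role.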